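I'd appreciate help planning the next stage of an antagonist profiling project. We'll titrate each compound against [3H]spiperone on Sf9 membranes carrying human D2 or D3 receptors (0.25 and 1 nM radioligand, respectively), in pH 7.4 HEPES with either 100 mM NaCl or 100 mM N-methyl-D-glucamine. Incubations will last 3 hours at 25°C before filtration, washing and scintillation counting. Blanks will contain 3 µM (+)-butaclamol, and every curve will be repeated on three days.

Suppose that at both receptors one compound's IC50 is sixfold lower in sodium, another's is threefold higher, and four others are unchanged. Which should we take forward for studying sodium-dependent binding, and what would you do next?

My first thought is that each IC50 depends on the tracer's affinity as well as the competitor's. The Cheng-Prusoff factor, 1 + [L]/Kd, only cancels between buffers if spiperone's Kd stays the same. Could sodium be moving the tracer? At a given receptor, that would shift all six competitive ligands by the same factor. Here four stay put and two move in opposite directions. A substantial tracer effect would require all four to have sodium responses that happen to offset it, at both receptors. That seems unlikely, especially as spiperone binding is relatively insensitive to sodium.

What else differs between the buffers? NMDG is a base, so I'd want it neutralised with HCl to match chloride and ionic strength. With that done and both buffers at pH 7.4, I see little room for a mismatch large enough to produce selective threefold and sixfold shifts.

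I'd therefore take both responsive compounds forward, one as binding about sixfold more tightly in sodium and the other about threefold more weakly, with one unchanged compound as a reference. Next I'd measure spiperone's Kd at each receptor in both buffers to convert the IC50s to Ki values, then titrate sodium from 0 to 100 mM, holding total salt constant with NMDG chloride. Finally, I'd mutate the conserved sodium-site aspartate, Asp2.50 (D80 in D2, D75 in D3), and remeasure tracer and competitor affinities. If both effects arise through that pocket, both shifts should largely disappear.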